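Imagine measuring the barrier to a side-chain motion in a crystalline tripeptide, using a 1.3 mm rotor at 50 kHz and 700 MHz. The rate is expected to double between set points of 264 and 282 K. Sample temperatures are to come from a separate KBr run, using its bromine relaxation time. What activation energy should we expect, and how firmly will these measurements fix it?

Two rates give Ea = R ln(k₂/k₁) T₁T₂/(T₂ − T₁), where the subscripts mark the cold and warm runs. Near 300 K, a plausible sample temperature after spinning heats the rotor, a doubling gives roughly 520 kJ/mol divided by the span in kelvin.

That span is inferred from a bromine property. Relaxation may return the controller's 18 K, giving about 29 kJ/mol. Yet in such setups its span can be half again the shift's, so the shift might return 12 K, giving about 43 kJ/mol. The thermometers can also differ by about 10 K absolutely, but that changes the temperature product by only around 7%. The span therefore matters most.

One thermometer cannot expose either discrepancy, and results differ between labs, so measure both on your probe. Use three equilibrated set points, slow and working speeds, an independently anchored shift and a repeated first point. Keep the calibration if temperatures and spans both agree.

Otherwise, recheck fits and referencing, then run neat methanol under matched conditions, with T = 409.0 − 36.54Δ − 21.85Δ² (kelvin, with peak separation Δ in ppm). Start from the span it supports and report the disagreement. If no two agree, quote the range of barriers.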